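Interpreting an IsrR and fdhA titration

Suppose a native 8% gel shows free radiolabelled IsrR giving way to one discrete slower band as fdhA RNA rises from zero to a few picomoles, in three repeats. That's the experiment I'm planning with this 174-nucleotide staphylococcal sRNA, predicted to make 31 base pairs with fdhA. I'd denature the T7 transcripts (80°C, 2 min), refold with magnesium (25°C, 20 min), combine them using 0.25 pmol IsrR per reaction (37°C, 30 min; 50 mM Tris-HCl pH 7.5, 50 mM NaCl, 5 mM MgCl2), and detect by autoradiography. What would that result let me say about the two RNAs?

The main alternative to consider is that two purified RNAs simply stick together, since magnesium stabilises short, accidental pairings. Your conditions make that an unlikely explanation. Assuming a reaction of roughly 10–20 µl, you have about 10–25 nM IsrR and at most a few hundred nanomolar fdhA. The RNAs are folded separately and meet at 37°C in moderate salt, so you are not forcing them to anneal by cooling them together. A complex must then survive the gel run. Weak, incidental contacts would usually need higher concentrations and tend to dissociate, smear or form several species. Reproducible conversion into one discrete band fits a defined complex much better, particularly with 31 predicted base pairs available.

A separate question is whether that complex uses the predicted nucleotides. The prediction makes them the likeliest site, but mobility cannot locate the contact or count its base pairs. This limits how detailed your claim can be without undermining the binding result. If you want to assign the site, disrupt the predicted pairing region and restore binding with compensatory changes in the partner. Competition by unlabelled IsrR, but not by an unrelated RNA, would document specificity directly.

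You could say that IsrR binds fdhA RNA directly in vitro, forming a stable, discrete complex in a concentration-dependent manner without Hfq or any other protein, consistent with the predicted base pairing. The titration midpoint would give a rough apparent affinity, provided you allow for depletion of fdhA where its amount is close to the 0.25 pmol of IsrR. The result supports fdhA as a direct target, while any effect on its translation or stability in cells would need its own experiment.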